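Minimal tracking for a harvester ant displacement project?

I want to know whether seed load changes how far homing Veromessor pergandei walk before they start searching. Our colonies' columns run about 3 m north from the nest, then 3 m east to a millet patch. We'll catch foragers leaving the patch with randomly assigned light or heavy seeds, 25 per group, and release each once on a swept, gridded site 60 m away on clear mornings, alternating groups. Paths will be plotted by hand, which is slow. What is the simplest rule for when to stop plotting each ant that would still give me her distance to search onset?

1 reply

The tempting shortcut is to stop at the first sharp turn, so consider what could make your ants turn before they are searching. Handling can cause a little circling at release, and a heavy seed can make an ant pause, pivot or regrip. Those movements span centimetres, so a distance threshold will filter them out. Heavy seeds also slow walking, which rules out a fixed time limit.

Your swept site removes trail odour along with familiar surroundings, and column foragers may abandon their run early without it. Both loads face that equally, so the comparison stands as a measure of homing off the trail. Clear skies supply a compass, and alternating groups spreads the morning's warming evenly.

The bend in your columns matters more. An ant leaving the patch might take the direct home vector, about 4.2 m southwest. But her usual journey is 3 m west and then 3 m south, and a column forager might run it in stages. In that case she would make a right-angle turn while still homing. Stopping there would record the corner of your route, possibly giving about 3 m in both groups and hiding any load effect. I can't say which way yours will behave, but you could never recover the unplotted part.

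Fortunately, both routes carry her steadily farther from the release point, even around that corner, whereas search loops bring her back towards it. You can judge that on the grid as you draw, without measuring angles.

So keep plotting until she has come half a metre back towards the release point from her greatest distance so far, then stop. Take search onset as the start of the turn that led into that retreat, and measure the distance along her path up to it. Half a metre is a judgement call, but I'm fairly confident that, held constant across all 50 ants, it will separate searching from homing with little extra drawing.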